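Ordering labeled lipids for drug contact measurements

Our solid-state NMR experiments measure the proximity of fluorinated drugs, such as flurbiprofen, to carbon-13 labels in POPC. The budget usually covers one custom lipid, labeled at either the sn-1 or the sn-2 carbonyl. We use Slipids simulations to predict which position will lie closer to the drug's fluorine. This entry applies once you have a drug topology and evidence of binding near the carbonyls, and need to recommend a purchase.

Most people would first run the 2020 release, since its headgroup and glycerol order are better. However, it brings the two esters to the same depth while preserving the area per lipid, so a healthy-looking simulation could point to the wrong label. Start from the original, and give steps 2 and 3 the most weight.

1. Prepare drug-free bilayers with both releases. Use Verlet lists, particle-mesh Ewald, dispersion corrections and two 1.4 nm cutoffs throughout, because differing settings would confuse the comparison.

2. Score order by region, because a whole-lipid average conceals a severalfold rise in sn-1 error. Compute S = ⟨3cos²θ − 1⟩/2 per hydrogen, θ being the angle from C–H bond to bilayer normal. Take mean absolute deviations from NMR for headgroup plus glycerol, sn-1 and sn-2. Flag differences above 0.02 within the C2 or C3 hydrogen pairs. The update produces these falsely on sn-1, and neither release gets upper sn-2 quite right.

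3. Plot the two ester densities separately, since these are your candidate label sites. Using mean distances from the bilayer center, confirm that |z(sn-2)| − |z(sn-1)| is above zero by more than its block-averaged error. Coinciding depths suggest faulty backbone conformations. Check that the sn-1 chain also ends deeper.

4. Compare head-to-head and Luzzati thicknesses with measurements interpolated to your temperature, to verify the overall depth scale. The Luzzati boundaries lie where water density is half the bulk value.

5. Simulate the drug with the release that describes the esters better, normally the original, and compare fluorine distances to each carbonyl. Record that the original leaves glycerol contacts uncertain.

6. Repeat the decisive run with the other release before ordering. Support for this guidance is limited to POPC near 300 K, the expected offset is reasoned from structure, and effects on drugs are unestablished. If the preferred label changes, report the prediction as unresolved.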